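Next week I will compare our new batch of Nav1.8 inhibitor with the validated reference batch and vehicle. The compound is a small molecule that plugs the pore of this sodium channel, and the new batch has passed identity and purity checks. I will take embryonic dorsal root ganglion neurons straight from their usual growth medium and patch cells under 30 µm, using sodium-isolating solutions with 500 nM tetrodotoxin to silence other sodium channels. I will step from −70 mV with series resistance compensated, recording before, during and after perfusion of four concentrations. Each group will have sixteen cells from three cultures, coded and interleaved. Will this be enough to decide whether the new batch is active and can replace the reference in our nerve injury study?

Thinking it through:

Embryonic sensory neurons are normally maintained with nerve growth factor, which supports both survival and Nav1.8 expression. Moving them into recording solution removes that support, but channel protein turns over across many hours, whereas a recording lasts minutes. Small cells taken straight from their medium should therefore retain usable current, and each baseline recording will show whether they do.

Tetrodotoxin at 500 nM is some fifty times the half-blocking concentration for sensitive channels, removing about 98% of their current, while Nav1.8 needs tens of micromolar and is barely touched. Nav1.9 and the Nav1.5 present in embryonic neurons could still get through and mimic incomplete inhibition. However, holding at −70 mV largely inactivates Nav1.5 and drives most Nav1.9 into slow inactivation, while leaving Nav1.8 mostly available. Any small remainder would affect both batches alike.

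Once perfusion starts, some compound may stick to the tubing, and the current may run down in a way that resembles block. Both batches are the same molecule, so adsorption should shift their curves equally. Carryover would appear in the interleaved vehicle cells, which also measure rundown over the same period, and washout offers further evidence. An impurity large enough to alter the effective dose is unlikely after the identity and purity checks.

The remaining question is whether the data could hide a meaningful potency difference. Each cell serves as its own baseline, which removes most variation in channel density. If log half-blocking concentrations scatter by an illustrative 0.25 between cells, sixteen per group give a standard error near 0.09 for the difference, or a 95% interval of about 1.5-fold either way. Interleaving lets shared culture effects largely cancel, so a twofold loss of potency would probably be seen, and an inactive batch would be obvious.

The design is very likely sufficient, and the comparison can proceed as planned. If the new batch matches the reference curve within that precision, it can reasonably replace it in the nerve injury study.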